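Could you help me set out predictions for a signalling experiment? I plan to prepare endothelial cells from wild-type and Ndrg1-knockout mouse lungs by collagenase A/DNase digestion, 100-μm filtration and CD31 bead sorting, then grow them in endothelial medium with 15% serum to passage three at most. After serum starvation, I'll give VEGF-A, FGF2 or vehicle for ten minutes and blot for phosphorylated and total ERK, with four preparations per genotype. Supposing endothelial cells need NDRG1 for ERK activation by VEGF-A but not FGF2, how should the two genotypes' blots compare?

I start with what the blot sees, which is ERK phosphorylation pooled across every cell in the dish. VEGF-A acts mainly through VEGFR2 and is fairly selective for endothelium, whereas FGF2 also stimulates fibroblasts and smooth muscle cells. So I wonder about stray mesenchymal cells surviving the sort and expanding in 15% serum.

If NDRG1 did nothing to this pathway, what would I see? Equally pure cultures would give matching blots. Overgrown knockout cultures, though, would lose their VEGF-A response and keep their FGF2 response, imitating your hypothesis. But halving the signal that way would take roughly half the endothelial contribution being replaced, consistently and preferentially in the knockouts. CD31 selection and early passage make that unlikely across four preparations, and a modest, shared contamination would only dilute both VEGF-A responses. Carried-over CD31-positive leukocytes should mostly disappear with washing and passage. VE-cadherin staining at the passage you stimulate would confirm comparable purity.

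On your supposition, then, I expect wild-type cells to show stronger phospho-ERK bands at 42 and 44 kDa with either growth factor than with vehicle. Knockout cells should stay near their vehicle level after VEGF-A, or rise only weakly if the requirement is partial, while responding to FGF2 about as well as wild type. Total ERK should be similar throughout, and vehicle phospho-ERK should be low in both. The comparison that matters is the rise in phospho-ERK/total ERK over vehicle, which should differ between genotypes for VEGF-A alone.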